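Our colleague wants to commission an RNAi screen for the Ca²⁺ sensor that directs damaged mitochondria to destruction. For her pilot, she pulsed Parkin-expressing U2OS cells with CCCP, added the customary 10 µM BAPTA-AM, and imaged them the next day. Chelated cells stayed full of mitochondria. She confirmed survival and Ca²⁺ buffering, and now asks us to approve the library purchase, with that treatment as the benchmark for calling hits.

The purchase should wait, because the pilot does not yet show that a dedicated sensor exists. BAPTA-AM at this concentration can shut down general autophagic flux. Cells would then be alive, well buffered and full of mitochondria, exactly as she describes. A screen built to match that phenotype could mostly return shared autophagy and lysosome genes.

The deciding experiment is small.

1. Prepare vehicle and 2.5, 5 and 10 µM chelator groups, each with and without a 3 h pulse of 10 µM CCCP. Include the chelator during the pulse and use one loading procedure throughout.
2. Divide every group into paired wells. Add 200 nM bafilomycin A1 to one for the final 2 h, then harvest both for an LC3 blot.
3. Normalize LC3-II to a loading control and calculate flux as the bafilomycin value minus its partner. If bafilomycin adds nothing, turnover has stalled, however dark the bands are.
4. Reject every dose that lowers flux appreciably against the matching vehicle, even if it gives the best screening contrast. This choice matters most. Inspect the uncertainty across repeats, since a noisy blot can conceal impairment.
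5. At an accepted dose, repeat the pulse, allow 21 h in fresh medium, and score the percentage of cells with more than five mitochondria.

She may find a weaker but interpretable effect near 5 µM. That expectation rests on limited evidence in RPE1 cells, and U2OS cells may have a different window or none.

If inhibition persists with flux preserved, she should compare equimolar EGTA-AM, a slower chelator. An effect of BAPTA alone would suggest fast, local signals, without excluding off-target action. Silencing the mitochondrial Ca²⁺ uniporter, or all three IP3 receptors together, could then supply independent support for screening against the new benchmark. If inhibition always comes with reduced flux, the screen needs a justification other than chelation.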